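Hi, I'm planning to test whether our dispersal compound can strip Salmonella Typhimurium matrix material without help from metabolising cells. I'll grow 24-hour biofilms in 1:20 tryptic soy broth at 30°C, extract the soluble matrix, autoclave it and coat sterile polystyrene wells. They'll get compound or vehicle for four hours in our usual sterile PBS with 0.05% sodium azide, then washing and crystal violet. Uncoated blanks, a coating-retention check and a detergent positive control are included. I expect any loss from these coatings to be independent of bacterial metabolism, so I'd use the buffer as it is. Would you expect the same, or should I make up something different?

Azide alone would be an imperfect way to exclude metabolism in Salmonella, because it inhibits respiration and the organism can also ferment. That would matter if you were treating intact biofilms. Here, however, the matrix is extracted and autoclaved before it reaches sterile wells, so any cells carried through the extraction are already dead. Your claim rests on that sterilisation, and the azide is only a preservative. A stray contaminant would have little opportunity to affect a coating during four hours in PBS with azide.

Residual enzymes are also a weak concern. Autoclaving should inactivate most of them, and any surviving activity would still not be help from metabolising cells. Azide can react with certain chemical groups, but nothing you describe suggests that your compound is susceptible, and this is your usual buffer. Its direct effects on the coating will be shared by the vehicle wells. Changing it would make comparison with your other experiments harder without strengthening the inference.

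The more ordinary ways to misread the assay are covered. The retention check shows whether material stays attached through handling, the uncoated blanks account for dye binding to plastic, and the detergent shows that removal can be detected. Autoclaving can alter matrix proteins and polymers, and a soluble extract will underrepresent insoluble curli and cellulose, so the result applies to this preparation. A negative result would not exclude activity against native matrix, but that limit has no bearing on whether a positive result requires living bacteria.

I would expect the same as you: any loss beyond the vehicle control should be independent of bacterial metabolism. Use the PBS with 0.05% azide as it is.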